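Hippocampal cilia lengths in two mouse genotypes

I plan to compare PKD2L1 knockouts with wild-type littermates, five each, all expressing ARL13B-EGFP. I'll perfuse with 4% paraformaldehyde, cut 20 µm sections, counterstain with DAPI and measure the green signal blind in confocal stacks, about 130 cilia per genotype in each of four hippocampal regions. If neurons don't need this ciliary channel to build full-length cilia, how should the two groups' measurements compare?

Because length is being read from ARL13B-EGFP, it is worth asking whether losing PKD2L1 could keep the reporter out of otherwise normal cilia. That would require ARL13B delivery to depend on the channel. ARL13B reaches the ciliary membrane through its own targeting sequence and lipid modification, and it labels cilia in many cell types that lack PKD2L1. There is no good reason to expect that failure here, and a modest change in brightness would barely affect a traced length.

Any lengthening caused by the reporter should be shared by both genotypes, as should fixation shrinkage and truncation at the section faces. Trace complete cilia in three dimensions and compare genotypes within each region, treating the five mice per group as the replicates.

If the channel is unnecessary for building full-length cilia, knockouts and wild types should have closely overlapping length distributions and similar means, typically several micrometres. The four regions may differ from one another, but within each the genotypes should match, apart from ordinary variation between mice.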